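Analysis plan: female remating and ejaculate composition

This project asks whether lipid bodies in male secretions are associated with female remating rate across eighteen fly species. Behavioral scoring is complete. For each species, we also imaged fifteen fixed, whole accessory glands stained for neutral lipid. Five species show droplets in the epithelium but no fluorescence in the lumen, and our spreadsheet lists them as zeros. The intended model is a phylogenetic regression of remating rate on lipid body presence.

A whole-mount image of luminal lipid arises only when dye passes through the gland wall and meets the secretion. A zero can therefore mean either that there are no lipid bodies or that dye never reached them. Access can differ between relatives processed identically, and fifteen glands can repeat one failure fifteen times. Epithelial droplets establish only that dye arrived at the wall. Since a few misclassified species could create or hide an association, we will change all five zeros to unknown until the following work is done.

1. We will collect mature virgin males and view their glands by bright-field and differential interference contrast (DIC), including some alive. Crowded globules that failed to stain suggest exclusion, although DIC cannot identify lipid.
2. For the deciding test, we will fix glands in 4% paraformaldehyde for 20 minutes, cut the epithelium, and apply LipidTox at 1:50 in PBS for an hour. We will image near the cut after confirming in transmitted light that contents remain. Detergents and solvents will be omitted because they can extract lipid.
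3. We will cut glands of a positive species alongside to check that handling preserves the bodies.
4. We will repeat with LysoTracker Deep Red at 1:100 for an hour. It is not lipid-specific, but it checks for a failure peculiar to the first dye.
5. We will assign one wherever luminal bodies stain for neutral lipid. We will assign zero only where exposed secretion takes neither dye and DIC shows no similar bodies. Other outcomes stay unknown.

The regression will use resolved species only, with intact, cut, DIC and second-dye observations reported for all five retested species. How often walls exclude dye is not established, so no assumed error rate can replace retesting. Even a confirmed zero leaves polar or finely dispersed lipid possible.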